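Reading hastily, I'd take a visual neuron's response map to mean that its inputs all watch similarly shaped patches of the scene. But each flickering bar used for mapping drives many overlapping inputs, and their sum hides differences that, in models, can create a preference for one motion direction. My general note is that a pooled signal says little about any one contributor.

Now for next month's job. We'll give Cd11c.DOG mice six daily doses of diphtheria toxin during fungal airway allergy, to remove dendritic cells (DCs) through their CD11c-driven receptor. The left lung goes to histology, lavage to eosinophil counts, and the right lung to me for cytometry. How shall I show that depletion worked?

A DC gate also pools unlike contributors, so a change in one can vanish among the rest. The gate is my neuron, and the subsets are its inputs. What the analogy can't tell me is that CD64+ inflammatory DCs actually increase under this regimen, enough to cover the conventional DC loss. Flat MHCII+CD11c+ and CD11b+ totals would have me wrongly blaming the toxin.

I'll base the verdict on XCR1+ cDC1s and CD26-high Mgl2+ cDC2s, counting CD26-low CD64+ DCs separately. That means excluding macrophages by marker combinations, since dumping everything CD64+ would lose those DCs too. I'll compare each subset's absolute number with equally challenged, toxin-treated wild types.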